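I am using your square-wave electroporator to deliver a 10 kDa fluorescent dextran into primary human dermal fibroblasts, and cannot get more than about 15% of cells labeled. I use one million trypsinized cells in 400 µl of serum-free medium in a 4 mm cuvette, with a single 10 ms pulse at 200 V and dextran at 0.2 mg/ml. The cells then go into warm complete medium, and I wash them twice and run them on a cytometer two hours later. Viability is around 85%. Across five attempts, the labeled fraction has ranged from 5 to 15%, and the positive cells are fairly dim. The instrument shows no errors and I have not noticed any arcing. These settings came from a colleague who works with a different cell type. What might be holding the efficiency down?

The likeliest limit is a field too weak for these cells, compounded by a low dextran concentration. Your settings give 500 V/cm, and good viability with a few dim positives suggests that you are only just permeabilizing them.

Try 200, 250, 300 and 350 V, keeping the single 10 ms pulse, and raise the dextran to 1 to 2 mg/ml, since uptake scales roughly with concentration. Comparing the 200 V sample with your earlier runs will show how much the extra dye contributes. Include unpulsed cells with the same dextran exposure to set the gate, because fibroblasts endocytose it readily.

After pulsing, leave the cells in the cuvette for 5 to 10 minutes at room temperature before adding warm medium. Immediate dilution removes the dextran while it may still be entering. Resuspend just before each pulse and keep the temperature consistent, which should also reduce the variation between runs.

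Choose the setting that yields the most live, labeled cells, accepting viability of around 70 to 80%. If survival falls before labeling improves, try two or three 2 to 5 ms pulses, or a low-conductivity electroporation buffer to reduce heating. If raising the voltage changes neither uptake nor viability, check the delivered voltage and pulse length, if displayed, and send us those readings.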